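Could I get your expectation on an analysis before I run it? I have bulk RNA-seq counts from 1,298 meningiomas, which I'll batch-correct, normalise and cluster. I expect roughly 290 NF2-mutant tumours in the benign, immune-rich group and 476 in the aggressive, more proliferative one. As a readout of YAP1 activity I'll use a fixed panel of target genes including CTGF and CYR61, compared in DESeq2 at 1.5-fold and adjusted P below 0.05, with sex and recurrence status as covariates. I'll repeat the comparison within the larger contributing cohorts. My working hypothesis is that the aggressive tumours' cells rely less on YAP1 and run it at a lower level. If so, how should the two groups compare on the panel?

Consider what a tumour cell contributes to your counts. In the benign group, it lacks Merlin, keeps YAP1 active and makes target transcripts, but its RNA is pooled with that of many macrophages. Those neighbours generally express little CTGF or CYR61, so they dilute its signal. In the aggressive group, the tumour cell's RNA is less diluted. Immune content therefore works against your predicted difference. As a rough illustration, tumour RNA fractions of 70% and 85% would shrink a true twofold difference to about 1.65-fold. That could push marginal genes below your cutoff, but reversing the result would take a far greater imbalance. Fibroblasts and vascular cells do express these genes, although they would need to be substantially enriched in benign tumours to drive the whole panel.

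The cell also loses its blood supply during surgery, is cut and handled, and waits minutes to perhaps an hour before preservation. CTGF and CYR61 are rapidly induced by stress, so their levels may partly record that experience. However, both groups undergo it, and it would need to differ systematically between them to mislead you. It more probably adds scatter. Your within-cohort comparisons address differences in hospital practice, and slower-responding panel genes offer a further check.

If your hypothesis is right, the panel should be lower in the aggressive group, including CTGF and CYR61, with the same direction in the larger cohorts. With 290 and 476 tumours, significance should come readily, and the 1.5-fold cutoff will be the stricter hurdle, so some genes may miss it. Give DESeq2 uncorrected counts with cohort in the design. A coordinated decrease would support lower YAP1 activity, while showing that the cells depend less on YAP1 would require a perturbation experiment.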